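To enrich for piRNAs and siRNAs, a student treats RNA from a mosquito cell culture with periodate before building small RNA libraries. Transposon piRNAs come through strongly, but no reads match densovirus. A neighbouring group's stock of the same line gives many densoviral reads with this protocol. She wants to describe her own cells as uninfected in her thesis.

Her only evidence is small RNA, which depends on what the cells process.

**Does the neighbours' result validate her negative?** No. Two stocks can both carry densovirus while only one makes viral small RNAs.

**Would stronger enrichment help?** No. It cannot recover molecules that were never made, so her culture's status is undetermined.

**What would decide it?** She should run RT-PCR on her stock's total RNA, with two viral amplicons, a host gene, and nuclease and no-reverse-transcriptase controls. A confirmed positive overrides the libraries, and a controlled negative supports "virus not detected."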